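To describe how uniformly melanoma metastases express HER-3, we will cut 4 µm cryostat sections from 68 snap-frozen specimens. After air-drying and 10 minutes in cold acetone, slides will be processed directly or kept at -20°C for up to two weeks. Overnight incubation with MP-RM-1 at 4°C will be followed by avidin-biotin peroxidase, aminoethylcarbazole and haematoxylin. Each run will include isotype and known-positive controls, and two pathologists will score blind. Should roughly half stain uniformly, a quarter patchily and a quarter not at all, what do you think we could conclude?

My first question is whether the patchy and negative cases could be created by handling. Antigen can deteriorate in stored sections, so slides kept at -20°C might stain more weakly than fresh ones. To explain a quarter of specimens being blank, though, the loss would have to be nearly complete within two weeks. Dried, acetone-fixed sections usually keep well for that long, provided they are sealed and warmed before unwrapping. I would also expect deterioration to weaken a whole section more than to create distinct positive and negative tumour areas. This seems a minor risk, and comparing scores against storage time would expose it.

Next I wonder whether colour could appear without HER-3. Melanin can resemble a peroxidase product, and frozen tissue retains endogenous peroxidase and biotin, particularly in liver deposits. These would have to be mistaken for tumour staining in many specimens to change the picture. Aminoethylcarbazole is red and can usually be distinguished from brown-black melanin, while isotype controls on the same specimens would reveal both pigment and reagent background. A few heavily pigmented cases might be hard to score, but I would not expect them to overturn the distribution.

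With the controls behaving, I would take the result at face value. About three quarters of these metastases, roughly 51 of 68, express detectable HER-3, with about 34 staining uniformly and 17 heterogeneously, while about 17 have none detectable by this method. HER-3 expression would therefore be common but not universal, varying between metastases and, in about a third of the positive ones, within the lesion. Uniformity would refer to the section sampled, and the staining alone would not establish receptor activity or response to HER-3-directed treatment.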